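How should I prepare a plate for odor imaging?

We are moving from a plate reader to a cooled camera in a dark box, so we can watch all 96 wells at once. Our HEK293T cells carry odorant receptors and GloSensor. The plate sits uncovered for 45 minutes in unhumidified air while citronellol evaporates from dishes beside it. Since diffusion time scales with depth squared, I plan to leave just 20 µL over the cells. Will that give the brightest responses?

It will probably dim them. Your calculation describes how soon odorant arrives, but brightness also depends on the condition of the cells and their substrate supply. A thin film may compromise either, whichever detector collects the light. As a rough guide, you could lose more than half the peak.

Begin with 50 µL of loading medium per well and keep it identical across the image, or filling differences will resemble receptor differences. The best depth for your box is not established, so try 10 µL increments on either side, comparing peaks after subtracting equally filled wells imaged without odor.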